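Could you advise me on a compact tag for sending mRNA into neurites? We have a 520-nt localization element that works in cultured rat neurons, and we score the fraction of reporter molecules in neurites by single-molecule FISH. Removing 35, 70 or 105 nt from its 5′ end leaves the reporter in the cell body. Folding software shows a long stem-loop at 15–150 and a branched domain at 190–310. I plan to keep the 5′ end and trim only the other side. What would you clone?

All three of your cuts land inside the stem-loop at 15–150. Each leaves some of its downstream arm without a partner, and that strand could disrupt the real localization signal. Your images therefore cannot yet distinguish a required stem-loop from a harmful remnant.

First, clone versions starting at 155, 163 and 171, which lack the structure altogether. Add one starting near 315 to remove the branched domain too.

Second, image them beside the full element and an untagged reporter. Using neurite fractions, calculate (variant − untagged)/(full element − untagged), and let the variation among control cultures set your pass mark.

Third, adopt the shortest variant that passes repeatedly, ideally with passing neighbors. It overrides the longer failures. Keep cutting until deeper deletions, including the next whole domain, remain inactive. Nobody can give you good odds of recovery, and if none appears, keep your present 5′ end.

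Finally, map the other side the same way and test both trims together. Compare that tag with the full element in the destination transcript, because a core that works in one position may need its flanks elsewhere.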